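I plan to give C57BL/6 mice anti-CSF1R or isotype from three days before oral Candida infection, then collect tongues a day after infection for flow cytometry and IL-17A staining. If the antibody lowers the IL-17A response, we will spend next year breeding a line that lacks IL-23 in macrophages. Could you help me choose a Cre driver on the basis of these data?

Choose the driver only after counting which cells the antibody removes. This treatment depletes the tongue's Langerin⁺ dendritic cells, while total Langerin⁻ macrophage-like cells show no clear decline, so a macrophage driver could target the wrong population.

Within live CD45⁺CD11c⁺MHCII⁺ cells, count Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ residents and Langerin⁻Ly6C⁺CCR2⁺ recruits per tongue against infected isotype controls. Add uninfected mice with and without antibody, since recruits can lose those markers. If residents fall too, keep both lineages as candidates. If only Langerin⁺ cells fall, test a Langerin-specific depletion before breeding anything.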